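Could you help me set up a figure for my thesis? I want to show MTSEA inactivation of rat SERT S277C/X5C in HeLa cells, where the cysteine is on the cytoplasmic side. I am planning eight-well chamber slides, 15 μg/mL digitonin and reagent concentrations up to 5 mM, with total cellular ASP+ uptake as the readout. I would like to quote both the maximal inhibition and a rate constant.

The detail that stands out is your 15 μg/mL digitonin. It leaves cells poorly permeabilized, so some Cys277 escapes modification and even 5 mM MTSEA removes only about half of binding. Use 25 μg/mL, which gives complete inhibition in your system. That dose nearly abolishes uptake, so switch to binding, where you should keep more than half the signal.

Treat with 1 μM to 5 mM MTSEA plus digitonin for five minutes at 22 °C, and wash. Add 10 μM ASP+ for five minutes, wash rapidly three times, and image the membrane, excluding intracellular fluorescence. Subtract the background with 10 μM fluoxetine, then normalize to MTSEA-free wells given the same digitonin.

Put the X5C parent through the same procedure, expecting it to be inhibited a few hundred times more slowly. Calculate k = ln(2)/(300 s × IC50), with IC50 in molar units. Since detergent affects the apparent rate, collect every curve for the figure at 25 μg/mL.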